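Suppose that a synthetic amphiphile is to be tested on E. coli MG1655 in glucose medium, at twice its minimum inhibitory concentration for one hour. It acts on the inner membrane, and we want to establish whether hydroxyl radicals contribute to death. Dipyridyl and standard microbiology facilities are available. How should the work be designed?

Testing a cause by inhibiting it introduces a second disturbance. Cells coping with the first may react unexpectedly, so inhibition has to be demonstrated where the two coincide.

Here, chelation might leave radicals undiminished in amphiphile-treated cells, whose deaths would then be wrongly credited to membrane damage alone. Indeed, dipyridyl can raise radical signal, DNA breaks and killing with such a compound, without reducing counts by itself. The evidence differs between laboratories, making a check necessary for each compound.

Combine solvent or amphiphile with 0, 250 and 500 µM dipyridyl in three independent cultures. Obtain colony counts and hydroxyphenyl fluorescein cytometry for all, including no-dye controls. Unless fluorescence falls during co-treatment, report absent rescue as inconclusive. Then compare aerobic and anaerobic cultures without chelator. Equal killing would show that reactive oxygen is dispensable, though it might still contribute in air.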